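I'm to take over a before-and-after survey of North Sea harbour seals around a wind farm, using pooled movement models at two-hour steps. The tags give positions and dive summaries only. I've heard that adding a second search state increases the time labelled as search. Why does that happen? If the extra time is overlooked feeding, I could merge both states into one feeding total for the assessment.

I can explain the statistical part. With two states, intermediate movement has nowhere of its own to go, so some slow, winding track joins transit. Giving it a state lifts search barely at all for some seals and by over 40% for others.

What the seals are doing then is unresolved. They may be searching widely for prey, but could be resting or travelling slowly.

So I won't present a feeding total. I'll fit both models, compare each seal's shares and map the switches. If slow, winding stretches change the before-and-after conclusion, I'll report focused and broad search separately, both as putative foraging.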